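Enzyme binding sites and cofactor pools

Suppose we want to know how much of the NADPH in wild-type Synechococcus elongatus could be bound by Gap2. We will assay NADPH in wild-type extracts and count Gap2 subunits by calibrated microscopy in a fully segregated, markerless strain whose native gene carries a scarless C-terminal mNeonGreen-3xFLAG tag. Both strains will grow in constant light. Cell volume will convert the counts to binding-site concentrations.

First convert the count to its wild-type equivalent. Under these conditions, tagged Gap2 is only about half as abundant as native Gap2, although fluorescence broadly follows abundance across proteins. The raw count therefore understates binding capacity. For an accurate value, blot dilution series from matched, replicate cultures of both strains with an antibody to native Gap2, normalize to total protein, and divide the count by the tagged-to-wild-type ratio. Pending that measurement, let your range run from no loss to well over half lost, and compare the NADPH pool with twice the apparent site concentration.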